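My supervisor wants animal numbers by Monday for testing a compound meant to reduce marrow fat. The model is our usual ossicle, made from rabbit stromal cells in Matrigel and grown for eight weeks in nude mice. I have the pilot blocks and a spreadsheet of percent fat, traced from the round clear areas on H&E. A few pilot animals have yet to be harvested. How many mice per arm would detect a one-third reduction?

Any number I calculate depends on that spreadsheet really measuring fat. Undegraded Matrigel may leave the same clear profiles. If half the traced area were gel, a one-third loss of fat would appear as a one-sixth change, needing roughly four times the animals at the same variance. If it were all gel, there would be nothing to treat.

So I will first recut the blocks for perilipin and freeze tissue from the remaining animals for Oil Red O, as the blocks have lost their lipid. Known fat goes through each procedure too. I will retrace only perilipin-ringed profiles supported by lipid staining, and take my mean and variance from those. Profiles lacking both signals get logged as probable matrix. Evidence for that explanation is limited, and our ossicles may well be truly fatty.

I also need to know that the surrounding cells are more than an infiltrate. I will compare them with femoral marrow for blood precursors, megakaryocytes and sinusoids, and check fresh tissue for progenitors by flow. On Monday I will explain that the numbers must wait for these checks.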